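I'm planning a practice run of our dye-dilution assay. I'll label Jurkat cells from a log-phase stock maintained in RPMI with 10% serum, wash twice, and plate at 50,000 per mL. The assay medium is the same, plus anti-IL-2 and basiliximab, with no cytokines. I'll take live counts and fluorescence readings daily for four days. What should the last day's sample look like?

A late reading after days of growth-factor blockade raises the question of whether anything will be left to read. Cells that rely on the blocked factor die off, making the final estimates unreliable. Briefly activated human naïve T cells do so, which is why they get about 30 U/mL IL-2 alongside these antibodies, preserving them without extending their division burst.

That loss requires dependence on IL-2, and Jurkat cells have none. Your stock already grows without it being supplied.

Expect plenty of live cells, doubling roughly daily, with fluorescence falling steadily and no division plateau. You will probably see one broad, shifting peak, since cell lines often label unevenly. Use the antibodies-only medium as written and collect all four days.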